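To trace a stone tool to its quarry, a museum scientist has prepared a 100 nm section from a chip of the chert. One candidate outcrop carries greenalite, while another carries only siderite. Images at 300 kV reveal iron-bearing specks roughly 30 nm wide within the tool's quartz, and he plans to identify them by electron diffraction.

Ordinarily one minimizes exposure and discounts quartz reflections, but that leaves misleading spots. Each beam diffracted by quartz can diffract again inside a speck, producing sums of both lattices' vectors. Remove the quartz lattice and those sums must vanish too.

At this voltage, quartz loses crystallinity before either candidate mineral. Hence, hold a moderately spread beam on the selected area until only a diffuse ring and sharp inclusion spots remain, then record. Greenalite needs its roughly 23 Å superlattice alongside 7.2 Å layers, viewed edge-on. This selectivity is only a practical observation, so check it on an unimportant speck.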